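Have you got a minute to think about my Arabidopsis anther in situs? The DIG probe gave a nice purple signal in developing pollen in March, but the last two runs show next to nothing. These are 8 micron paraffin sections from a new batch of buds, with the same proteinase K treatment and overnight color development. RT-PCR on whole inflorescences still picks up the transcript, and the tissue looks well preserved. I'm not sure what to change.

My first bet is that the probe has deteriorated since March, with bud stage a close second. Your RT-PCR shows that the transcript is somewhere in the inflorescence, but not that the right anthers are on your slides.

- Riboprobes suffer from repeated thawing and traces of RNase. Check yours on a gel, remembering that hydrolyzed probe normally smears, and spot a dilution series beside a DIG-labeled standard. If it is weak, remake it and store single-use aliquots in 50% formamide at −80°C.
- The new buds may miss a narrow expression window. Stain spare sections with toluidine blue or DAPI and compare the tapetum and pollen nuclei with the March positives. Sectioning whole inflorescences gives you several stages per slide.
- The new batch may have fixed differently, since good morphology doesn't guarantee intact, accessible RNA. Try proteinase K at half, one and two times your usual concentration, from a fresh aliquot.
- The antibody or NBT/BCIP may have aged, in which case the DIG standard will also be faint on your dot blot. Replace them if so, and make fresh pH 9.5 detection buffer regardless.

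The most informative next run puts freshly cut sections from a March block beside the new material on the same slides. Hybridize with old probe, new probe, a sense control and a probe for an abundant transcript. If only the new target probe restores the pollen signal, you have your answer. If March tissue works and the new tissue shows only the abundant transcript, suspect staging. If the new tissue alone fails with everything, suspect fixation or digestion. If all slides are blank despite a good dot blot, replace the pretreatment and hybridization solutions with RNase-free stocks.

Should the blocks be at fault, collect again into fresh 4% paraformaldehyde, vacuum infiltrate until the buds sink, and fix overnight at 4°C. Let a spare slide develop for two or three days too, as weak signal can emerge late.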